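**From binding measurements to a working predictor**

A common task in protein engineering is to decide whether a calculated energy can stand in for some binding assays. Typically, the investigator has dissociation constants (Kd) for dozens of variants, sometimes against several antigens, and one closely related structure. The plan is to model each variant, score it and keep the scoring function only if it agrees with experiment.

Such agreement tests the model builder and the score jointly. FoldX's correlation with affinity roughly doubles when variants of the antibody VRC01, bound to two related antigens, are built in Rosetta instead of Modeller. How widely this applies is unsettled, so try two builders before rejecting a score on another complex.

Start with 50 or more variants covering the affinity range. Produce about ten models of each per builder, holding template, minimization and score preparation constant. For FoldX, preparation includes RepairPDB. Correlate each variant's average score with ΔG = RT ln Kd, and increase to twenty models if a plot of correlation against model count is still rising. Inspect antigens individually, since offsets between them can invert a pooled relationship.

Next, resample the variants to obtain a confidence interval for the difference between builders. Enlarge the panel if that interval is uninformative. Where the difference is clearly slight, retain the cheaper builder, replacing the score if both perform poorly. Where the gap is clear, adopt builder and score together and validate them on variants excluded from the comparison.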